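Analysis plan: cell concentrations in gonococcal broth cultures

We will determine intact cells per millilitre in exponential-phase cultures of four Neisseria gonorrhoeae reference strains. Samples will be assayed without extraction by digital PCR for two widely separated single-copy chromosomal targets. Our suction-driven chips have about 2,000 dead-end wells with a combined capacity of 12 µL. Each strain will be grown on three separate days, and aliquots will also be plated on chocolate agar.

Primary counts will come only from chips in which cells were partitioned before contact with PCR reagents. These alkaline reagents can lyse gonococci, so conventional premixing risks turning countable cells into dispersed fragments. Adding cells last and working fast reduces the exposure without removing it. Once a cell is confined, lysis leaves both targets together.

Each run will follow these steps.

1. Confirm beforehand that the chip accepts a second addition without washing out the first.
2. Dilute the culture in fresh Graver-Wade medium to roughly 100 colony-forming units per µL, aiming for about 0.1 cells per well.
3. Load 2.5 µL of this suspension alone, leaving the wells partly empty.
4. Load 8 µL of cell-free mix containing primers, probes and 5 µL of 2x master mix.
5. Seal at once with oil and cycle, beginning with 10 minutes at 95°C.

We will record the fractions of wells negative for target A (qA), target B (qB) and both (q0). Mean cells per well, corrected for chance pairing of fragments, is ln[q0/(qA × qB)]. We will multiply this by the number of wells analysed and the dilution factor, then divide by the millilitres of cell suspension in those wells. Each strain will be reported as a mean and range across days.

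For validation, we will compare a dilution series with plate counts. We will also assay supernatant prepared at 1,000 × g for 15 minutes. At matching dilution, it should show few double positives and about as many singles as the whole suspension. Some singles are expected from natural autolysis, but an excess in the suspension will prompt a review of handling. Long fragments bearing both targets can still pass for cells.

The numerical benefit over very rapid premixing is not established, so a premixed aliquot will be run in parallel and reported separately.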